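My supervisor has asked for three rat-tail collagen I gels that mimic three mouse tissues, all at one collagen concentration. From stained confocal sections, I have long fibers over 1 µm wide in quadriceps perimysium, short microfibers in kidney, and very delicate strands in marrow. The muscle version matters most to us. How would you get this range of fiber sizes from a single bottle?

Vary the size of a polyethylene glycol crowder while fixing fractional volume occupancy at 100%. Choose 8 kDa for muscle, since it gives long, thick bundles beyond what 4 °C gelation offers. Choose 1000 kDa for kidney, as larger chains give smaller fibers, possibly by raising viscosity. Leave marrow uncrowded for the finest strands. Final mg/mL equals M / (2.52 × R³), using molar mass in g/mol and hydrodynamic radius in nm. Mix twofold PBS stocks 1:1 with neutralized 2.25 mg/mL collagen, gel (37 °C, one hour), and wash twice. Image all three, because this guidance reflects one laboratory's system.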